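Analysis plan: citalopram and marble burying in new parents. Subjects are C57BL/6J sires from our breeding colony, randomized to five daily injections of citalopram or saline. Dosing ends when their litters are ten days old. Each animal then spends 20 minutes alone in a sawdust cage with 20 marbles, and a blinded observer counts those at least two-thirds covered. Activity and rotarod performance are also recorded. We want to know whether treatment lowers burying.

The usual analysis compares mean counts between groups, and it fails if controls bury almost nothing. That happens in lactating dams tested with their pups, which cover about one marble in 20 and must be separated before a decrease can show. Our subjects are males tested alone, so that cause is absent and the standard comparison applies. We will report the citalopram mean minus the saline mean, with a Welch 95% confidence interval, and use the activity and rotarod data to assess whether sedation could explain any reduction.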